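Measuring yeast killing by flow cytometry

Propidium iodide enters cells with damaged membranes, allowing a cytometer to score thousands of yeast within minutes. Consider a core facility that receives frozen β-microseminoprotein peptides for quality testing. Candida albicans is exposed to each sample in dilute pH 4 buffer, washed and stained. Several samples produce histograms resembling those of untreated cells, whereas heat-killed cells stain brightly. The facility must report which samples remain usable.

An unstained population shows only that the peptide did little in its present state. Calcium binds these peptides and blocks killing, and any that arrives already bound enters the assay whatever the buffer recipe or detector. Each sample therefore needs a test with a chelator.

1. Prepare replicate suspensions with buffer, EDTA, peptide, and peptide premixed with equimolar EDTA, for example 25 µM each. Match volume and pH.
2. Include known active peptide of the same sequence with EDTA.
3. Incubate for four hours at 37°C, then wash and stain.
4. Calculate percent killing as 100 × (1 − treated live fraction / control live fraction). Pair peptide with buffer, and the mixture with EDTA alone, so that chelator damage is not credited to the peptide.
5. Plate a subset to confirm that staining tracks death.

Report activity both as received and with EDTA, using fresh peptide as the standard. Before rejecting a sample, repeat with a twofold molar excess of EDTA and its own control. Trace calcium is the inferred cause of storage losses, and recovery may be incomplete. Degraded peptide will not recover.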